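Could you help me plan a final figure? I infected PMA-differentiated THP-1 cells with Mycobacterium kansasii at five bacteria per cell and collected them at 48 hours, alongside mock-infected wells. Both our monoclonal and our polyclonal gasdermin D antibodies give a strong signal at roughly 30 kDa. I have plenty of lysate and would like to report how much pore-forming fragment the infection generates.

Identify the fragment before measuring it. Mycobacterial infection of THP-1 cells can yield two closely spaced bands, only the upper matching the pore-forming fragment, and both your antibodies may recognize both.

Treat fresh differentiated cells with 100 ng/mL LPS for four hours and then 20 µM nigericin for 30 minutes. Run this control beside your lysates on 12% Bis-Tris, resolving differences of 1–2 kDa, and expose briefly. Quantify against actin only the band aligned with the control. Report any other separately, because counting an equally bright one would double your estimate.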